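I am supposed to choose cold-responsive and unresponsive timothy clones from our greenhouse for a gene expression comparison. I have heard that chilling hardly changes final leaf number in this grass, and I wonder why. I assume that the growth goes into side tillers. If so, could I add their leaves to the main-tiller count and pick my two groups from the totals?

The count does stay nearly flat in most such clones, even where cold greatly hastens heading or is essential for it. My explanation is only a possibility, however. Leaves added during chilling, or tillers that never head, might also blur the counts. Adding side-tiller leaves is therefore no basis for choosing groups.

I will grow chilled and unchilled copies together and score heading at a stated 16 h, because 12 h prevents flowering and 20 h can conceal a cold requirement. Only clones that repeatedly head equally fast and fully without cold will enter my unresponsive group.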